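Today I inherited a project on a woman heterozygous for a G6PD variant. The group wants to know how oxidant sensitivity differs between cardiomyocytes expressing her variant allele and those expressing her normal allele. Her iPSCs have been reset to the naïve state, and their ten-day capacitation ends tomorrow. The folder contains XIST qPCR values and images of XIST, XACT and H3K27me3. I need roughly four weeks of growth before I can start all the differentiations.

Most people would first reach for XAF, reasoning that XAV939 with Activin A and FGF2 carries on the Wnt inhibition under which the X became inactive. But silencing erodes faster in that medium, and by seven weeks or so XIST may be absent, while E8 cultures still express it. If the normal G6PD allele wakes up in my variant-expressing cells, it could hide the very difference I am after. I will therefore expand in E8.

Tomorrow I will freeze a bank and save RNA and fixed coverslips as my reference. The remaining cells go onto Geltrex in E8 at 5% oxygen, with daily feeds. I will split with 0.5 mM EDTA and give 10 µM ROCK inhibitor for 24 hours, although I don't know whether that handling influences erosion.

Every few passages I will run XIST qPCR against the reference. Naïve cells make XIST too, so I also need H3K27me3 staining with XIST and XACT RNA-FISH at the start, around week three and at harvest.

I will call an X inactive when its XIST cloud overlaps an H3K27me3 domain. An eroded cell must have lost both and show biallelic XACT. I won't fail cells on XACT alone, since it can linger after fresh inactivation. Nor will falling bulk XACT or a clean karyotype reassure me.

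I should differentiate at the earliest opportunity and go back to the bank if erosion keeps increasing, because E8 cannot repair it. Before assigning cells to groups, I need single-cell allelic expression for G6PD. Inactivation may be skewed, so both groups might not even be present.

The case for E8 is not well replicated, so I will split off some of this batch into XAF and compare eroded fractions over time. I must also confirm that nobody needs intact imprinting, as most imprints will not have survived resetting.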